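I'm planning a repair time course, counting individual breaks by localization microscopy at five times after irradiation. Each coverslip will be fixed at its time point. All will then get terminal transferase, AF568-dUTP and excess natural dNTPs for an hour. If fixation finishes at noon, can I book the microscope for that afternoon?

Best answer: Most people would worry about repair continuing while samples wait, but fixation stops that.

Your timetable depends instead on a reporter sharing its reaction with an abundant rival. When only so many reaction opportunities exist, those that the rival takes are lost. In guanidine synthesis, for instance, a base that is itself a secondary amine steals intermediate from the intended amine and cuts the yield.

Your rival is the natural dNTP mix. Ends that receive nothing else will look repaired, so you would underestimate the damage remaining.

Book the next day. An hour with excess dNTPs loses breaks, probably because the transferase adds them far faster than the bulky dye, leaving some tails invisible. Use 50 µM AF568-dUTP and 10 µM total dNTPs for about 12 hours at 37 °C, dark and well humidified. Start all coverslips at 8 pm, wash at 8 am, and image afterwards.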